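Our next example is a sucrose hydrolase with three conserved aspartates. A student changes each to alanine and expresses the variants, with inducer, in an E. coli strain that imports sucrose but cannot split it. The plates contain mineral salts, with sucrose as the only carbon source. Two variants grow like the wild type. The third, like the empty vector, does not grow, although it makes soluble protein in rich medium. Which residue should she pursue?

She should pursue the third. You would distrust growth under induction if the cells needed only a trace of product, as they do with biotin, because an overproduced, nearly dead enzyme can supply a trace. But look at what these cells eat. All their carbon passes through this hydrolase, and feeble activity cannot sustain normal growth against that demand. The ordinary reading therefore holds. The two growers retain substantial activity, and the third aspartate is the catalytic candidate. She can keep her inducer and go on to assay the purified protein.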